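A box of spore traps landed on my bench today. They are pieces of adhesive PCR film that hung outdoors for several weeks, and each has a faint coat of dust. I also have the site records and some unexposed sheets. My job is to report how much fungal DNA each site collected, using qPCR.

What matters most is that the film goes into the bead tube. If I soaked it in ethanol or acetone and extracted the dried residue, I could end up with no amplification at all. I will fold a 3 × 1 cm piece loosely, leaving the glue accessible, beat it in lysis buffer and purify as normal. That should yield about as much DNA as directly pipetted spores. It depends on the adhesive surviving, so I will first spike a spare sheet, beat a piece, look for clumps and compare its yield with spores alone.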